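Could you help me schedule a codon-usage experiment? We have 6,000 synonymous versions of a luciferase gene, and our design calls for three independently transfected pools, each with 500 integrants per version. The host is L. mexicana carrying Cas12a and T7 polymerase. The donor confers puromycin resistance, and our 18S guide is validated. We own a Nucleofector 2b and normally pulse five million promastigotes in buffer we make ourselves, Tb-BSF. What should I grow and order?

Order the Lonza Basic Parasite Nucleofector kit and load it densely. With Cas12a cutting, expect about one transfectant per 70–100 cells. Tb-BSF is some 20-fold poorer on the same machine and program, so your normal pulse yields around 3,000 transfectants, and each replicate would need about a thousand pulses.

1. Calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). Here, 6,000 × 500 ÷ (10⁸ × 0.01) gives three per replicate, or nine altogether. Buy about eighteen reactions to allow for a pilot and shortfalls.
2. Grow 20 mL at 5×10⁶ cells/mL per cuvette, making 180 mL for the main run.
3. For every cuvette, combine 10 µg of linearized donor with 10 µg of crRNA template in 20 µL of water, and heat-sterilize it.
4. Wash the cells once in Tb-BSF, then take up each 10⁸ in 100 µL of kit reagent.
5. Add the DNA and give the 120 µL one X-001 pulse in the supplied cuvette. Keep the reagent, cuvette and volume together, since their separate contributions are unknown.
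6. Transfer each load to 20–50 mL of medium, keeping the replicates apart. Six hours later, add puromycin to 40 µg/mL and maintain selection for Cas12a.
7. Split the cultures when they reach 10⁷/mL, carrying over more than three million viable transfectants per replicate.

Run one cuvette first, because the kit's advantage has limited independent confirmation. Before appreciable growth, plate a limiting dilution under selection, and later divide −ln(fraction of empty wells) by the input cells per well. Put that efficiency back into the first step. Repeat the measurement for each real pool, and sequence all three alongside the plasmid library to see whether the luciferase versions are properly represented.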